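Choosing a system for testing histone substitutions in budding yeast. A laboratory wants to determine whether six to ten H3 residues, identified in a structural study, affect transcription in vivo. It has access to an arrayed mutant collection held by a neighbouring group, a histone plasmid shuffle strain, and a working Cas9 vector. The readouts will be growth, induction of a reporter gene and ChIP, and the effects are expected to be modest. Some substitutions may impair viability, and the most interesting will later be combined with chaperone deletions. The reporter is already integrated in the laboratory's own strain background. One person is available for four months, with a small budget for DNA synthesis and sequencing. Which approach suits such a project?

Use Cas9 to make the substitutions at both H3 genes, HHT1 and HHT2, in the laboratory's reporter strain. Modest effects are easily obscured by differences in background, histone dosage or plasmid copy number, and markerless edits simplify adding chaperone deletions later.

Use locus-specific guides and short synthetic donors carrying the substitution plus silent changes that prevent recutting. Include a control with only the silent changes. Sequence both loci, since one can repair from the other, and keep two or three independent isolates cured of the Cas9 plasmid. Allow six weeks for construction, four for growth and reporter assays, and the remainder for ChIP and chaperone deletions on the best two or three, after checking those for aneuploidy and, by flow cytometry, for diploidisation.

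The other resources have narrower roles:

- The shuffle strain is better when a substitution cannot be recovered at both loci. Failure to grow on 5-FOA, alongside a wild-type control, provides evidence of lethality that failed editing cannot. It is also the fallback if editing is still inefficient after a month.
- The collection suits a quick growth screen in the first fortnight to prioritise residues. Its strains lack the reporter, may carry a single H3 gene and can acquire suppressors, so confirm findings in the edited strains, where phenotypes may vanish or worsen. Check ploidy before crossing any collection stock, since one that has become diploid still mates but gives many dead spores, mimicking synthetic lethality.

Make potentially lethal chaperone combinations through heterozygous diploids and tetrad dissection.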